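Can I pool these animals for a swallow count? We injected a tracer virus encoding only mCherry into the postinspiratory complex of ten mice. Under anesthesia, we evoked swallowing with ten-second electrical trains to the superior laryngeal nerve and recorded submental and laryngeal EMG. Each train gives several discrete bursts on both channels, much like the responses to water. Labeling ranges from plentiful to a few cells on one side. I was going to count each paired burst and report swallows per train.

Your virus carries no opsin, so the number of labeled cells has no bearing on how many neurons your stimulus recruits. You can pool the mice and count as planned.

Patchy expression matters when the transfected cells are the ones being driven. If light activates a small, unbalanced set of ChR2 neurons in this region, both muscle groups may respond with the laryngeal peak leading, in bursts bounded by the pulse that grow as it lengthens. That observation is still tentative, but it justifies a separate scoring class in those experiments. You are driving the sensory nerve, which reaches the swallow circuitry regardless of where the mCherry landed.

Remove the stimulus artifacts, then rectify and smooth both channels. Count each discrete paired burst resembling that animal's water swallow as one event, leaving out the brief laryngeal reflex twitches locked to individual shocks, as is routine with this nerve. Average the counts per train within each mouse, then summarize across mice. Poor labeling limits your tracing, but it gives you no reason to reclassify these swallows.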